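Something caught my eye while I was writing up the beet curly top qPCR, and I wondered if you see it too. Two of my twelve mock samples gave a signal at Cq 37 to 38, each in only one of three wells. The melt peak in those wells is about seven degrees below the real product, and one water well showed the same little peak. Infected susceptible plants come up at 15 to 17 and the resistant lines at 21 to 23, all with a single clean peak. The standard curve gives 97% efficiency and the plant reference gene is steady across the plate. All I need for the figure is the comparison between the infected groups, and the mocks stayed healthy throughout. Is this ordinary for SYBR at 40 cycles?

Yes, that's ordinary, and it is almost certainly primer dimer. A very late signal in one well of three, melting seven degrees low and also appearing in water, is the classic pattern. Contamination with viral template would melt at the same temperature as your real product.

It doesn't affect your comparison. The weakest infected samples come up at least 14 cycles earlier, which is more than a 10,000-fold difference in signal, and they have single clean peaks. There's no need to rerun the plate or redesign the primers.

Report the mocks as not detected, and don't convert those Cq values into titres. For the methods, you could write, "Occasional signals at Cq 37 to 38 in mock samples had a nonspecific melt peak also seen in a no-template control and were scored as negative."

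For the figure, plot the individual plants on a log scale and run the statistics on the reference-normalized Cq values. Your gap of about six cycles corresponds to roughly 60-fold less viral DNA in the resistant lines.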